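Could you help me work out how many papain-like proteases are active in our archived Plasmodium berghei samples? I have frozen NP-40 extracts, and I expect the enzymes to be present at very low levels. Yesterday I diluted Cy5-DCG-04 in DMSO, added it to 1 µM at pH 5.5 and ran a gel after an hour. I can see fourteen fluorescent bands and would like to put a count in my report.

Reporting fourteen would probably overcount. The standard probe is an ethyl ester, which can label mostly unrelated proteins in extracts with scarce proteases. Diluting it in DMSO leaves that ester intact.

Convert it to the free acid first by incubating 100 µM probe in 10 mM NaOH and 10% DMSO for one hour, then use it immediately at 1 µM. Support for the cleaner labelling is qualitative, so run acid beside ester, each with and without 30 minutes of pretreatment with 10 µM E-64. Count only bands that the inhibitor removes.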